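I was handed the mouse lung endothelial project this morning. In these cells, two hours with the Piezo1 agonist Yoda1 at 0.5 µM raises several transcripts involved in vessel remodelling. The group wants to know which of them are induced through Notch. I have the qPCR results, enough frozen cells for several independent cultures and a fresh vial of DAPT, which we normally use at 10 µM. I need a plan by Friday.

My first instinct is to add DAPT and credit Notch with whatever disappears, but that assumes the cells still receive the same stimulus. At 10 µM, DAPT can cut Yoda1-evoked calcium entry by roughly 30%. Any calcium-dependent transcript could then fall, so losing a quarter or a third of the induction would settle nothing. Near-complete loss would be more persuasive. The evidence is thin and comes from one human endothelial cell type, so I need my own measurement.

First, I will cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X. This ADAM10 inhibitor can block Notch1 cleavage without detectably altering calcium entry. I will blot for cleaved Notch1 at 30 minutes and collect RNA at two hours, with Hes1, Hey1 and Dll4 as positive controls. Everything gets normalised to the shared vehicle control, since inhibited baselines may approach background.

Second, and most important, I need calcium recordings with identical doses and inhibitor timing. I will load parallel wells with 2 µM fura-2-AM for an hour, wash for 30 minutes, record 60 seconds of baseline and add Yoda1. I will integrate the baseline-subtracted 340/380 ratio over a fixed window covering the sustained response, then subtract the matching control without Yoda1. Fractional loss is 1 − (area with inhibitor / area with vehicle).

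If calcium drops, I cannot just subtract that percentage, because transcription may be nonlinear. I could lower Yoda1 until its calcium response matches the DAPT wells and compare induction, although that control is unvalidated.

Third, both proteases have other substrates, so I will knock down Notch1 and check calcium there too.

I will call a transcript Notch-dependent when these other interventions spare calcium yet reduce its induction. If only DAPT works, although the others suppress cleaved Notch1, I will suspect the weaker calcium signal.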